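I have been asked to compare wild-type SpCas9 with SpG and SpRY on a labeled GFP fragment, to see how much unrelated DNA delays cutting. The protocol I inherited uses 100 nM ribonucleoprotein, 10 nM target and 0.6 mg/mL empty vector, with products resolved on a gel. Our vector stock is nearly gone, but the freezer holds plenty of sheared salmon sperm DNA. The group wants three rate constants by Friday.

The natural move is to weigh in the same amount of salmon DNA, since it should carry about as many PAMs and seed matches. But that count can badly underestimate its inhibition. I could end up with no product from SpG or SpRY, and a wild-type curve with a respectable fast rate that levels off near one fifth cut. Fragment ends or sequence diversity might be responsible, though the cause is unsettled.

So each DNA needs its own pilot at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, and I will compare enzymes where all three make measurable product. Beforehand I will check active enzyme from an equimolar endpoint, since half could be inactive.

I will premix target and competitor, start with ribonucleoprotein, and quench samples from seconds to two hours. I will fit the fraction of total target cut to two exponentials with free amplitudes, or one if the slow phase is unclear. Friday's table needs amplitudes beside those rate constants. Any flat trace gets recorded as a detection limit and repeated with less competitor.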